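When one part of a model is wrongly locked in place, the adjustable parts bend to make up for it. Biochemists timing the refolding of fluorescent proteins often count all the returning glow as folding. Some probably comes from immature molecules finishing their light-emitting group, and a model with no room for that process makes the slow folding step look too slow.

Plant virologists estimate how many genomes start replicating in a cell from how often two colour tags appear together. If they assume that the colours contribute equally when one dominates, the scarcity of two-coloured cells is misread as a scarcity of founding genomes.

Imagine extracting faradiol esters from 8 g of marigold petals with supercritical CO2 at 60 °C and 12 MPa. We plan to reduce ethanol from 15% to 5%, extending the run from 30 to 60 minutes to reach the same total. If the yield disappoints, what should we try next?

"The same total" is our counterpart to pure folding or equal colours. Once it is granted, only the rate can explain a poor yield, and the apparent answer is a still longer run. But weaker fluid can reach a lower ceiling, perhaps because the tissue retains some ester. Further hours could then be largely wasted. Published experience is mixed, with some weak extractions rising until they almost draw level.

The next experiment should therefore be timed fractions under both conditions, for at least an hour, with a plateau and rate fitted to each. If the 5% curve keeps climbing, use its late fractions to judge the value of waiting. If it flattens low, re-extract the residue with 15% ethanol, which should release more ester. Then vary ethanol and temperature together to find a high plateau, and stop each run when it gets there.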